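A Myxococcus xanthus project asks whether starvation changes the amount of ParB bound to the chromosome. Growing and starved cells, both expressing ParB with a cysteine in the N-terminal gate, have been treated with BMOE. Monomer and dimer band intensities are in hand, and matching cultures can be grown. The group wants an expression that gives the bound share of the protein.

Let b be the bound fraction, p and q the probabilities that bound and free ParB are closed, and e the cross-linking efficiency. Then dimer fraction is D = e[bp + (1 − b)q]. Its slope against b is e(p − q), which vanishes when p approaches q.

In Bacillus subtilis, normal hydrolysis apparently keeps both small, while blocking hydrolysis raises both. Neither case yields b. For Myxococcus, test whether D depends on parS at all.

Compare association directly by ChIP-qPCR of hydrolysis-proficient ParB, subtracting background from IP/input around parS. This gives relative occupancy.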